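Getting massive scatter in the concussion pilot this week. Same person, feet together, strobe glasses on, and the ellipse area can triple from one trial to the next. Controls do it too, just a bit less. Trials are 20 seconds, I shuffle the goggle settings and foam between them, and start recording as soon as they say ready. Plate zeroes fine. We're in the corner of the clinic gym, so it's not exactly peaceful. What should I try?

My best bet is that you're recording people while they're still adjusting to the new surface and goggles. Ellipse area is noisy over 20 seconds, and one weight shift can triple it. I'd work through these in order:

1. Let them settle. Wait 15 to 20 seconds with the strobe running before recording, and give a practice trial per condition.
2. Reduce carryover. Block trials by surface, counterbalance the blocks, and shuffle goggle settings within them. Mark foot positions, let the foam recover, and compare only identical conditions.
3. Collect more data. Average three 30-second trials, and make mean velocity your primary measure, since it's usually more repeatable. Low-pass at about 10 Hz first.
4. Cut distractions. Face them toward a wall target, screen off passing traffic, and ask for no talking. Record with a dead weight while the gym is busy to check for floor vibration.

For a quick diagnosis, plot your worst trials against time. Large early excursions suggest settling, isolated lurches suggest distraction, and slow wandering means the ellipse is exaggerating drift.

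Then have two controls repeat one condition six times with these changes. If area still jumps while velocity holds, use velocity. If both jump, try a quiet room. With patients, check symptoms between trials and stop if they climb, since strobes can provoke them.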